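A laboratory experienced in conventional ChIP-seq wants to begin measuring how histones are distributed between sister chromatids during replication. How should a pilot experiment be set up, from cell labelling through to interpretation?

I'd pilot SCAR-seq in wild-type and MCM2-2A mouse embryonic stem cells, with two replicates each.

- Pulse roughly 50 million cells per immunoprecipitation with 10 µM EdU for 15 to 30 minutes.
- Digest native chromatin to mononucleosomes, save input, and immunoprecipitate H4K20me2 for parental histones and H4K20me0 for new ones.
- Ligate adapters, click on biotin, capture on streptavidin, and wash with alkali. Amplify the bead-bound nascent strand, processing inputs and a no-EdU control alongside.
- Sequence about 50 million pairs per library. Calculate (forward − reverse)/(forward + reverse) from read 1 in 1 kb bins, then average around published OK-seq initiation zones. IDT xGen UDI-UMI adapters appear to read out the nascent strand's complement, so with those, multiply by −1 unless your pipeline already swaps strands.

Expect flat inputs and nearly symmetric wild-type profiles. In the mutant, parental histones should favour the leading strand and new histones the lagging, confirming both sensitivity and orientation. A mirrored result means your sign is inverted.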